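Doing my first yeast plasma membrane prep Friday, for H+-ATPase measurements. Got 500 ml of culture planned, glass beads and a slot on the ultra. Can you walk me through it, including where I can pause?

I'd use glucose-activated cells and a sucrose step gradient. Allow eight hours plus growth and the assay, and make buffers on Thursday.

Harvest at OD600 1 to 2, wash, and incubate in 2% glucose for 10 minutes at 30 °C. Pma1 deactivates within minutes without sugar, so don't wash again or leave cells waiting in water. Pellet and lyse promptly, or pause by freezing in liquid nitrogen.

Working cold, resuspend in 3 ml of 50 mM Tris pH 7.5, 0.3 M sucrose, 5 mM EDTA, 2% glucose and protease inhibitors, including fresh 1 mM PMSF. Vortex with an equal volume of 0.5 mm beads for eight 30-second bursts, icing between. Clear at 3,000 g for 5 minutes, then pellet membranes at 100,000 g for 45 minutes.

Resuspend in 10 mM Tris pH 7.5, 1 mM EDTA, 1 mM DTT and 20% glycerol. These crude membranes often suffice if your slot is short. You can freeze here, but they can lose half their activity at −20 °C despite the glycerol. Storage at −80 °C may be gentler, but assay some on Friday and compare a thawed aliquot before relying on it. To purify further, layer over 43.5% and 53.5% (w/w) sucrose and spin in a swinging bucket at 100,000 g for three hours or overnight. Collect the interface, dilute fourfold with water, repellet and resuspend in glycerol buffer. Assay fresh and snap-freeze spare aliquots for −80 °C.

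Assay 2 to 5 µg at pH 6.5 and 30 °C with 5 mM MgATP, 5 mM azide, 50 mM nitrate and 0.2 mM molybdate, with and without 100 µM vanadate. Vanadate also inhibits ABC transporters, so run parallel wells with 40 µM oligomycin and subtract the oligomycin-sensitive activity from the vanadate-sensitive activity. Keep phosphate and phosphatase inhibitor cocktails out throughout.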